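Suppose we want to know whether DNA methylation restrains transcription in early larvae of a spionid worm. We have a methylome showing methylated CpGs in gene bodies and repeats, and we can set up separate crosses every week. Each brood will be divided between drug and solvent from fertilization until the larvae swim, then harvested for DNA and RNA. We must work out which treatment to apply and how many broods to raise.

Pilot several inhibitors together, measure their effect on methylation, and design around the loss you find. The reasons follow from how that loss arises.

A cytidine analog enters replicating DNA and traps methyltransferases. Trapping reduces methylation, but it also damages DNA, so an embryo may arrest before losing much. The balance varies unpredictably even between related species, and mammalian potency cannot tell us where it lies. The pilot therefore needs matched solvent controls and different chemistries. Include zebularine, the preferred analog in Owenia, at 10, 25, 50 and 100 µM, and the non-nucleoside GSK-3484862 at about 5 µM. The latter removes most methylation in Nematostella without visible defects, though it still needs testing in annelids.

Since harm and demethylation are separable, each needs its own measurement. Score first cleavage, gastrulation, survival, size, gut, ciliary band, apical organ and chaetae, distinguishing arrested or disorganized embryos from patterned but immature larvae. In at least three crosses, run shallow enzymatic methyl sequencing with conversion controls and calculate m = methylated CpG calls / all CpG calls. Each brood's absolute loss is m(control) − m(treated). Divide by m(control) for relative loss, and report both.

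Toxicity may cap the usable loss at a few percent. Hence choose the lowest dose with reproducible loss that preserves gastrulation and the body plan.

If paired losses have mean d and standard deviation s, the standard error over n crosses is s/√n. For 80% power at a two-sided 5% threshold, d must span about 2.8 standard errors. Solving and adding a small-sample allowance gives n ≈ 8(s/d)² + 2. When d equals s, that means ten crosses.

Because trapping is scattered, confirm loss globally in the main experiment, even if no region is significant. Because direct effects require methylation to remove, check responding loci in the control methylome. Count intergenic transposons separately, since copies within genes can reflect host transcription. Toxicity remains possible throughout, so causal claims need independent evidence, such as genetic disruption.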